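Dear colleague,

When two mechanisms deliver one outcome, losing either can pass unnoticed. Some drugs destroy a protein by recruiting two cellular enzymes. A variant that recruits only one can work just as well, probably because more accumulates inside cells and drives the remaining enzyme. Measuring destruction alone then undervalues the missing enzyme. Now to your project.

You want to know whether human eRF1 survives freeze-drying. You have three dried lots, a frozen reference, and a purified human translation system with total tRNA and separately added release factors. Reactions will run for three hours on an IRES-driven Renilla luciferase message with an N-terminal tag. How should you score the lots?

The handiest score, light, also records an outcome that might be reached two ways, so a failure could be covered up. Termination corresponds to the disabled enzyme. The substitute is apparently a mismatched tRNA, which eventually decodes the stop codon and lets the ribosome make a longer luciferase that may still work. A dead lot could pass.

Over hours, even omitting both eRF1 and eRF3 can leave activity nearly intact. Labs differ on this, so check with a reaction lacking both. Score the lots by product size on an anti-tag Western blot, between that control and your frozen reference. Allow 0.11 kDa per codon to the next in-frame stop, and choose a gel that resolves the difference. Treat an aliquot with RNase A, since a persisting upshift suggests extended protein. A good lot should reproduce the reference's pattern.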